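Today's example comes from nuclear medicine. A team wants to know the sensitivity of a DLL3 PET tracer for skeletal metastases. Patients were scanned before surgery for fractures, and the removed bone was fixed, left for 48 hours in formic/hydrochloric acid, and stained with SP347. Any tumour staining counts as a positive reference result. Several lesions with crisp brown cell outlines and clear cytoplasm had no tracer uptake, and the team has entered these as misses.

Before you blame the tracer, ask who belongs in the denominator. Sensitivity is the number of truly expressing lesions detected, divided by all truly expressing lesions. You may reason that acid destroys antigen, so whatever survives must be real. But with SP347, this treatment can also put membranous staining on cells that lack DLL3. The scan could be right.

So have the slides reread without the scan results, recording cytoplasm and membrane separately. Keep lesions with granular cytoplasmic staining as reference positives. Mark every membranous-only lesion indeterminate, whether or not it took up tracer. Don't move those into the negative column, because acid may have erased real expression too.

Now calculate sensitivity from the supported positives, state how many lesions you withheld, and warn that faint expressers may be missing. Then seek undecalcified tissue from the withheld lesions and recalculate.

Won't the run controls protect you? No, because they never entered the acid. The evidence here is thin and comes from cell lines, so check your own process by putting known negative and expressing material through it, alongside formalin-only portions.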